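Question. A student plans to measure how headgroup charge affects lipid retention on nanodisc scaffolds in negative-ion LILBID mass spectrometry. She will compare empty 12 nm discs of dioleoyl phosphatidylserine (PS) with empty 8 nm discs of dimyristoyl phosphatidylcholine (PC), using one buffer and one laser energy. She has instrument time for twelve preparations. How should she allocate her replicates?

Model answer. The comparison credits one conspicuous chemical group with any difference, although other properties change alongside it. A group capable of strong bonding probably matters little if the partner mostly touches something else, and replication cannot separate variables that always change together.

The conspicuous group here is the PS headgroup, but the scaffold mainly contacts tails, which may explain why headgroup bonding contributes so little. The PS sample should give the higher count, largely because its discs are bigger. Six replicates of each would lend confidence to the false conclusion that negative charge holds lipids on.

Anionic and hydrogen-bonding headgroups do not raise retention. Dioleoyl PC, PS and phosphatidylglycerol (PG) give nearly equal counts. Going from 12 to 8 nm removes four or five dimyristoyl lipids, and short saturated chains nearly halve the PG count while barely affecting PC.

She should therefore make four independent preparations each of dioleoyl PC, PG and PS, all at 12 nm, and check their homogeneity by size exclusion. She should expect a tie, and accept a gap of one or two lipids only if the replicates separate.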